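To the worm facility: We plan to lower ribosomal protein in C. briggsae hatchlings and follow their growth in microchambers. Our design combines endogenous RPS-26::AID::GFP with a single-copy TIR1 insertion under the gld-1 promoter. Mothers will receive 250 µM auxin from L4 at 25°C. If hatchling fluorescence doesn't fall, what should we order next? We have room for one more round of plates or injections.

Reply: Your design relies on a promoter working in the parent to change a quantity in the offspring. Activity somewhere in a lineage doesn't guarantee a deficit at its end, and when that link fails, a stronger treatment may achieve nothing.

In C. elegans, gld-1p acts mainly in the distal germline and leaves hatchling RPS-26 unchanged even when mothers grow up on 1 mM auxin. Nobody knows why, and the evidence covers just one protein. For C. briggsae this is only a suspicion, but you could spend your last round on stronger plates and wrongly decide that the protein resists degradation.

We would spend it on injections, to settle the driver first. In C. elegans, sun-1p::TIR1 is active in the germline and early embryo, and 250 µM for 24 hours from L4 lowers hatchling levels by about 12%. That slows growth until the protein recovers during L1. Order the corresponding sun-1 line, make both loci homozygous, and treat it alongside your gld-1 line. Measure background-subtracted fluorescence per body area at hatching against each line's untreated controls. If the pattern carries over, only the sun-1 line should dim, and that is the one to titrate.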